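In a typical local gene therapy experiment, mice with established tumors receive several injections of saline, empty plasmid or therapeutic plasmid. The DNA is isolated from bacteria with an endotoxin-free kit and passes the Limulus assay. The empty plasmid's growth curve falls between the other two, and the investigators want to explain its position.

**How does this pattern arise?** Bacterial material can co-purify with plasmid, go undetected by Limulus testing, and stimulate antitumor immunity, mimicking a CpG effect.

**How is it removed?** Vortex the DNA with 0.03 volumes of buffer-equilibrated Triton X-114. Allow 15 minutes on ice and ten at 37°C, then centrifuge unrefrigerated and save the top layer. Complete three cycles before isopropanol precipitation.

**When should the sequence be suspected?** Suspect it if extracted vector still delays growth. The contaminant remains unidentified and the evidence slim, so test one batch before and after extraction alongside saline.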